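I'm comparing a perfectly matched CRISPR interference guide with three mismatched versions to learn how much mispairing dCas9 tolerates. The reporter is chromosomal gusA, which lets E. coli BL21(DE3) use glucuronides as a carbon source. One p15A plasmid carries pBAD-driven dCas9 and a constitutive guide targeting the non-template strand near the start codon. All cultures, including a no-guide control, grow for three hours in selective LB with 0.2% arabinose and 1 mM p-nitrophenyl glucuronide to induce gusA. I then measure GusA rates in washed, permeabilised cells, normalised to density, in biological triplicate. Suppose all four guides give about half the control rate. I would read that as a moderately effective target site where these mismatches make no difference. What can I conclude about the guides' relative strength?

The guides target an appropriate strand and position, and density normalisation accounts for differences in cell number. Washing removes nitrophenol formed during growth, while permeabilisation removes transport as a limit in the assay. The growth medium needs closer attention, because arabinose may act on the reporter as well as on pBAD. At 0.2% it supplies about 13 mM of usable sugar, against 1 mM glucuronide, and genes for secondary carbon sources are often turned down when another food is plentiful. A poorly induced control would leave little activity for any guide to remove. Guides of very different strength could then converge on one background rate.

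Logic takes the matter only as far as that suspicion. A small amount of experimental evidence indicates that 0.2% arabinose does keep GusA activity low, apparently by catabolite repression, and that basal pBAD expression can already provide enough dCas9 for about two orders of magnitude of knockdown. Neither fact could have been calculated, and the second depends on the construct and medium.

The proposed result would leave relative strength unresolved and would not show that the site is only moderately effective. I would omit arabinose and repeat the same three-hour comparison. As a check on the available range, I would grow the no-guide strain with and without 1 mM glucuronide, looking for roughly hundredfold induction. If the matched guide returns activity towards the uninduced level, the positions of the three mismatched guides within that range will show what the mispairing costs.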